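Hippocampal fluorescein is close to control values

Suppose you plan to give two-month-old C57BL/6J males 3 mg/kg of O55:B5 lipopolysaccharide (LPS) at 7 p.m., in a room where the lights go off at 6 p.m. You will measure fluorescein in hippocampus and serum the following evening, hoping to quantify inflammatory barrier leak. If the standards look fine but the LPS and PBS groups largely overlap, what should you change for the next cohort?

Overlapping values arise when LPS lets in too little extra fluorescein to stand out from the variation among mice. One evening injection of 3 mg/kg can do just that in this strain. Avoid escalating to 5 mg/kg, which can cause deaths, as there may be no usable dose between the two. Two evening doses of 2 mg/kg produce hippocampal leak, and what evidence there is suggests few deaths.

1. Inject 2 mg/kg intraperitoneally at 7 p.m. under red light (4 µL per gram of a 0.5 mg/mL solution in PBS).
2. Repeat the same volume the next evening.
3. After another 24 hours, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously.
4. Allow 45 minutes, then anesthetize, obtain serum, perfuse and dissect.
5. Divide hippocampal fluorescein per gram by serum fluorescein per microliter.

Not every lab gets the same result, so first run this in a few mice beside your single dose, with matched PBS groups and approved humane endpoints. If neither works, check the light cycle, LPS potency and assay. Retain the single dose if it gives clear, survivable leak. If only the repeated dose does, move the next cohort to two evenings.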